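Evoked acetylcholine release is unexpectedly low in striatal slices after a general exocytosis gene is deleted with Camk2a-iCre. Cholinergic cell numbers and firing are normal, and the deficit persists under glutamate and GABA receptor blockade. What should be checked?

Check first whether Cre has deleted the gene in the cholinergic interneurons themselves. Although often treated as specific to projection neurons, the BAC Camk2a-iCre line recombines in most striatal cholinergic interneurons, and even weak or transient expression deletes permanently. Confirm which line you have, since other Camk2a drivers may differ. Cells lacking an exocytosis protein could survive and fire normally while releasing little.

1. Test for direct deletion by combining ChAT labeling with an in situ probe against the floxed exon, or by genotyping sorted cholinergic cells, alongside Cre-negative littermates. A Cre reporter co-stained for ChAT is a quick screen, but loci differ in how readily they recombine. If the gene is lost, restore it selectively in these cells or switch to a more restricted driver.
2. Consider altered neuromodulation, which survives your blockers. Apply sulpiride, an adenosine A1 antagonist and a muscarinic antagonist separately, looking for recovery toward similarly treated controls. Muscarinic antagonists also block GRAB-ACh sensors, so that test needs another readout.
3. Check detection and transmitter supply. Compare responses to applied acetylcholine and stimulus-response curves, then VAChT, the choline transporter and acetylcholinesterase activity.

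The persistence under blockade argues against simple loss of cortical or thalamic drive. If the interneurons retain the gene and the other tests are normal, delete it in adults with a locally injected, cell-selective Cre virus to separate a developmental effect from an ongoing one. Also genotype tail DNA for the recombined allele, because Camk2a-Cre lines can recombine in the germline, particularly through males.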